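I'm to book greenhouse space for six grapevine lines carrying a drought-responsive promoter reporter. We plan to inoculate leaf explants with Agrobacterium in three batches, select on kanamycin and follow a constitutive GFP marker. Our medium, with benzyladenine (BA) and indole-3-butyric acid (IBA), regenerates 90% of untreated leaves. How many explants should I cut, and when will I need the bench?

Any date I give rests on a rate measured without the treatment I'll be applying. A recipe tuned on unstressed material can fail once that material's state changes. Here the shoots must come from infected cells under selection, and in grapevine, for unknown reasons, an excellent BA and IBA medium can yield none. I could be reserving an empty bench.

So I'll schedule a screen on inoculated, selected explants first. I'll cross 1.5–3.0 mg/L BA with either IBA or indole-3-acetic acid (IAA) at 0.1–0.5 mg/L, in steps of 0.1. Thin evidence from one cultivar favours 2.5 BA with 0.4 IAA. Catching a 2% response takes about 150 explants per treatment, so I'll start near there. Each combination stays unchanged from preculture through shoot formation, and I'll size production and book the bench from its GFP-positive shoot yield, allowing for most shoots never becoming plants.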